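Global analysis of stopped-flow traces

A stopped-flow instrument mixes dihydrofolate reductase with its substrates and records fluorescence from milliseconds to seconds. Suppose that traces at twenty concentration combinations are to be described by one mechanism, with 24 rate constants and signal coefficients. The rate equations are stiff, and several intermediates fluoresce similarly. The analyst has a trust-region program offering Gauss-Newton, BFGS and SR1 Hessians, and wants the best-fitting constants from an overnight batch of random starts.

The sound default is to confine each step to the plane spanned by the gradient and the Newton direction. Since integration is so costly, it is tempting to solve the subproblem exactly in all 24 dimensions. Yet even with free algebra, this usually lowers the number of successful starts per gradient evaluation. The favored explanation is that a more exact solution inherits more of the approximate Hessian's mistakes. Gauss-Newton runs may creep along on mediocre predictions, while SR1 runs may chase unproductive negative curvature.

First, scale the gradient g and Hessian approximation B. Collect in v the distance from each parameter to the finite bound lying downhill, and put D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).

Second, find the Newton direction −H⁺ĝ through SVD least squares, which copes with singular matrices. When H has an eigenvalue negative beyond roundoff, substitute the eigenvector belonging to the lowest one.

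Third, make this vector and ĝ orthonormal to form Q, discarding one if they are parallel.

Fourth, find the exact minimizer of ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no larger than the radius. The proposed move is DQq.

Fifth, when that move leaves the bounds, compare truncation, a constrained gradient step and reflection, repeated as needed. Select the greatest predicted decrease, and never accept a predicted rise.

Bounds should remain physically reasonable. A further, less dependable gain comes from starting with Gauss-Newton, updating BFGS in the background, and changing over for good once the radius has stayed fixed for 50 successive iterations.

Findings vary among groups, and the advice is untested for exact Hessians. Give both solvers the same pilot starts, defining success as finishing within two negative log-likelihood units of the pooled best. Compare successes and successes per gradient evaluation, recording how often the radius stalls or H is indefinite. A clear win justifies the full solver.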